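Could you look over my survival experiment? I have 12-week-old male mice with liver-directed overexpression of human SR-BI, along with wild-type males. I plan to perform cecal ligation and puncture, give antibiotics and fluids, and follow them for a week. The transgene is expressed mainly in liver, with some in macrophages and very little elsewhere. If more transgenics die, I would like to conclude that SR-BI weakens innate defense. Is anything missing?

That conclusion would charge immunity with deaths that may come from a hormone shortage. These males have almost no adrenal lipid even at rest, although their adrenals barely express the transgene. Their corticosterone rises in sepsis but falls roughly 40% short of wild-type levels.

Your most important change is to run four arms: each genotype with steroids and with vehicle. Immediately after surgery, inject 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline with 3% dimethyl sulfoxide. Follow with half doses daily for four days. This markedly improves transgenic survival, though you should still expect to lose about half. Its effect on wild-type mice isn't established, so begin with a small pilot.

Also compare serum corticosterone between genotypes at 24 hours, sampling at the same time of day. A clearly lower transgenic level flags a possible adrenal confound.

Steroids can close a survival gap by harming the controls. Call the result rescue only if treated transgenics outlive vehicle-treated transgenics, and read the wild-type pair separately.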